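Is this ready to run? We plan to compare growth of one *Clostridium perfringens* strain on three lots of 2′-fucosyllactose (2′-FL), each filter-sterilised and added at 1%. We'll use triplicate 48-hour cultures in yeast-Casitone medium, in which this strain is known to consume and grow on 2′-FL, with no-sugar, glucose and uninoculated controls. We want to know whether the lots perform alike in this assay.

Heat damage to the sugar would be most people's first question, but you are filtering it.

I did pause over the use of just one broth, since a fixed background can leave a real ability invisible. This species can pass for a non-user of 2′-FL in Reinforced Clostridial Medium while being able to consume it in yours. To be misled that way, though, you must be interpreting a negative in a medium where use has never been shown. You already have use demonstrated for this strain, sugar and medium together, so one medium is enough.

Go ahead as written. Subtract the area under the no-sugar curve from the area for each lot, and judge the differences between lots against the spread of your triplicates.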